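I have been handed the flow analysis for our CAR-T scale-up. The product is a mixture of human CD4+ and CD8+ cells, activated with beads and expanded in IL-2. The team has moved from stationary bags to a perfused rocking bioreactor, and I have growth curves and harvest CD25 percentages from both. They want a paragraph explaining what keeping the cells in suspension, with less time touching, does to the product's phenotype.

My first thought is that the same beads and IL-2 do not guarantee the same activation state. In plates, gentle agitation can lower surface CD25 and ICAM-1 on already activated primary CD4+ cells despite added IL-2. There I would expect a reduced baseline. Perhaps clusters provide local signals that the medium cannot replace, although that is untested.

Can I carry that prediction over? Not safely. The plate evidence is narrow, and labs disagree about perfused CAR-T cultures, where CD25 can end up higher or lower. Effects on ICAM-1 and clustering there are not established. Feeding, density and gas exchange all changed along with motion, and growth curves cannot tell me about activation. I need to measure our own baseline.

First, I will ask for each donor's cells to be activated together and divided between the reactor and a stationary control. Matching feeding, density and gas exchange as closely as possible matters most, and I will list whatever remains unmatched.

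Second, I will stain both markers at transfer, around 48 hours and every later assay point. I want intensity across all live single cells, plus separate CD4 and CD8 summaries. Our existing percentages could conceal dimmer cells.

Third, I will compute d = log2(reactor intensity / stationary intensity) by donor and marker, without assuming its sign. The average and variability from a pilot will set the donor count.

Fourth, if the team tests an additive, each vessel type needs its own untreated culture. I will compare log2(treated / untreated) between vessels within each donor.

Fifth, I will assess clustering and viability at those same times, since nobody has shown that these cells actually touch less. Blocking LFA-1 in stationary cultures would give me a separate test of contact.

Until then, my paragraph will describe any difference as an effect of the whole process.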